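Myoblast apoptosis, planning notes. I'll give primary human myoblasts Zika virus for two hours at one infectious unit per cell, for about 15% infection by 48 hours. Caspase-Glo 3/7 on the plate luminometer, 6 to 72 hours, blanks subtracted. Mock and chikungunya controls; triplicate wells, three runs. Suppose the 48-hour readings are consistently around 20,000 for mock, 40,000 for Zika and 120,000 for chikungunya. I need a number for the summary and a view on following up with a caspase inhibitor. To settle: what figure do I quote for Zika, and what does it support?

I start with what the luminometer measures, which is caspase-3/7 activity summed over the whole well. With blanks already subtracted, 40,000 over 20,000 gives twofold for Zika, and chikungunya gives sixfold.

Could cell number explain the doubling? Zika wells would need twice as many cells as mock at the same activity per cell. With equal seeding, that is implausible, since infection is more likely to slow growth or remove cells. Any such loss would make my figure an understatement per cell.

Then I wonder whether twofold undersells the response, given that only 15% of cells are infected. If those cells supplied all the excess, each would have roughly 1 + 1/0.15, or about eight times, the average mock activity. But uninfected neighbours may respond too, and infected cells that have died may be missing from the count, so that is a conditional estimate that I shouldn't quote as a measurement. For the same reason, I can't call chikungunya three times as damaging per infected cell without knowing its infected fraction. Neither point alters the whole-well ratio.

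I'll quote an approximately twofold increase in caspase-3/7 activity over mock at 48 hours, in cultures about 15% infected, with the spread across the three runs and chikungunya's sixfold increase as the positive control. That supports activation of apoptotic caspases in Zika-exposed myoblast cultures, though it doesn't say how many cells die or which ones. An inhibitor follow-up is reasonable. I'd use Q-VD-OPh or Z-VAD-FMK against vehicle and read cell death and infected-cell survival independently, because the inhibitor will suppress Caspase-Glo whether or not it saves cells. With so few cells infected, I expect only a modest change in bulk viability, so imaging viral antigen together with a death marker will be the more sensitive readout.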